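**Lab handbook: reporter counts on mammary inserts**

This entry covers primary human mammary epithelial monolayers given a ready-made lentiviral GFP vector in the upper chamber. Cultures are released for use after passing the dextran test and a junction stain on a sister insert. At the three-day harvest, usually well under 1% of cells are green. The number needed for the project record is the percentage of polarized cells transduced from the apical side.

1. **Include undosed inserts, earlier harvests and a dosed unpolarized culture, and keep apical washes.** The unpolarized culture verifies the vector. The rest are needed in step 8.

2. **Fix cells in place, stain nuclei, ZO-1 and E-cadherin, and mount with a spacer.** Even released cultures can have unpolarized cells riding on the monolayer. These may transduce far more readily, and dissociating or squashing the sample erases the distinction.

3. **Acquire confocal stacks at preset coordinates, at intervals of 1 µm or less.** Start at the membrane and finish above every cell so that none is missed.

4. **Identify the junctional network blind to GFP.** This keeps bright cells from swaying you. Work locally, since filters are seldom flat, and never equate the uppermost cells with the monolayer.

5. **Place every positive using XZ and YZ views.** Record "integrated" when it shares the apical belt and its nucleus sits among neighboring nuclei. Record "overlying" when it is above the belt with cells below. Record uncertain, edge and gap cells apart. Spend your effort here, because when positives are rare, a small overlying population can supply most of them.

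6. **Enter 100 × integrated positives / all integrated cells.** Add the overlying count, the all-cell percentage and a recalculation including uncertain cells, so readers can see how much classification matters. Flow cytometry is acceptable only once images show a minor overlying contribution.

7. **Plan for about 100 integrated positives.** Their number sets the counting precision, here about ±20% of the estimate. For zero in N cells, enter an approximate 95% upper limit of 300/N percent.

8. **Check for extrusion before writing "artifact."** Cells transduced in the sheet and then expelled represent real entry. Look for more overlying cells after dosing, positives that are integrated early and overlying later, and shed positives in washes. Evidence for the artifact is only qualitative and from another tissue, so repeat these checks for each new vector.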